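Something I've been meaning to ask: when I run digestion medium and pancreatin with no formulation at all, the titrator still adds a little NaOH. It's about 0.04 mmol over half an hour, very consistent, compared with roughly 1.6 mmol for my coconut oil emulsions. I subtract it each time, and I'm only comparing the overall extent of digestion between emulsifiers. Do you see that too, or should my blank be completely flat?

A small, steady blank is normal, and yours is fine. At 0.04 mmol against 1.6 mmol, it is only 2.5% of your signal, and subtracting it is the right treatment.

Crude pancreatin contains phospholipase, which releases fatty acids from any lecithin in the medium, and the extract brings some digestible material of its own. Carbon dioxide absorbed from the air also consumes a little base, especially at pH 7 and above. An enzyme suspension slightly more acidic than the vessel adds a small step at the start. None of this needs eliminating for a comparison of overall extent.

Keep the blank matched to your runs in pH, volume and duration, and repeat it whenever you change the lot of pancreatin or bile, or make fresh titrant. I'd only investigate if it rose noticeably or became erratic, starting with the electrode and oil carried over on the stirrer.

The one extra control worth having is each emulsifier without oil, at the concentration you use. Lecithin, polysorbates and other ester-based emulsifiers can be hydrolysed themselves, which could look like a small difference in oil digestion. If that control exceeds your usual blank, subtract it instead for that emulsion, as an approximate correction. Otherwise, carry on as you are.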